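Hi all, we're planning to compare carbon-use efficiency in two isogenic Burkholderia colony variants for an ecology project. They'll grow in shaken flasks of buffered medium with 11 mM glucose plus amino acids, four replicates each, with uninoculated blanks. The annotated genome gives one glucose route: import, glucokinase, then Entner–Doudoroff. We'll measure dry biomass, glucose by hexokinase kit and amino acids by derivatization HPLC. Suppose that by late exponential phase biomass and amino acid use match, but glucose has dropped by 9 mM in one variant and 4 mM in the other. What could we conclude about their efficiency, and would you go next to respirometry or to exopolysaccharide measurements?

A hexokinase kit measures how much glucose remains as glucose. Efficiency needs the carbon the cells took up, so the comparison assumes that whatever disappeared from the assay entered metabolism. On that reading, one variant used an extra 5 mM glucose, or 30 mM carbon, with no extra biomass, and must have respired it or exported it.

The blanks cover evaporation and abiotic loss. Matching amino acid use rules out the other variant making up the difference from that source. Stored polymer would count toward dry mass, so it can hardly hide this much carbon, and a 5 mM gap is far beyond normal kit error.

But does glucose have to be imported to disappear? Many Burkholderia oxidize it in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium. The kit sees neither, although all six carbons remain outside, potentially available for later growth. The single annotated route doesn't reassure me, since the relevant dehydrogenases can carry generic annotations, and isogenic variants can differ in their expression. Buffering could also mask the acidification that would otherwise give this away. The variants might therefore import the same amount of carbon and convert it equally well, with one simply oxidizing more glucose outside the cytoplasm. That is only a possibility, but it could account for the entire gap.

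Neither proposed follow-up tests it directly. Periplasmic oxidation consumes oxygen, so oxygen-based respirometry could appear to confirm wasteful respiration without the corresponding carbon having become CO2. An exopolysaccharide assay would miss the acids.

For now I would conclude only that biomass per glucose disappearing differs. Before either follow-up, I would measure gluconate and 2-ketogluconate in the same supernatants, using an organic acid method with standards. If they explain most of the 5 mM gap, I would subtract them from apparent uptake and recalculate, expecting the efficiency difference largely to vanish. If they don't, I would go to respirometry that measures CO2, to learn how much of the missing carbon was actually respired.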